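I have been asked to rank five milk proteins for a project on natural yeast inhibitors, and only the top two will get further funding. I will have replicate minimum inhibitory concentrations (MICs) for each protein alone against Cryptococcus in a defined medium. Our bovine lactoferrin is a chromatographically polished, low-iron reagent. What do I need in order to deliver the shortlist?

Most people would sort the five MICs and draw a line under the second. That could eliminate lactoferrin because of the bottle we happen to own. A highly pure product can need about eight times the concentration that dairy powder needs, even when both have had iron removed identically. Pure products are not necessarily weak, but the certificate cannot tell me whether ours is.

So I will put a second lactoferrin into the screen, preferably a powder known to be active. Two measurable MICs within replicate variation would let me log the lot and rank as planned.

A clear difference would mean preparing each product three ways: untouched, depleted of iron and loaded with it. I would recheck protein after dialysis, since dilution looks like lost activity, get iron by ICP-MS, and run all six together. If depletion lets the weaker one catch up, iron is the likely cause. If it still trails at equally low saturation, something else differs.

I will rank lactoferrin by named lot and hold the shortlist until both sources are read.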